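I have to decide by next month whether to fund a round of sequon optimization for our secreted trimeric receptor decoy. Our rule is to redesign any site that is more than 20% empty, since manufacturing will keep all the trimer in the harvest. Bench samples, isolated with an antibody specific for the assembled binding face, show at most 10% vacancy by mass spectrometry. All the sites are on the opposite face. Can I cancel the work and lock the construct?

Hold off, because those samples may flatter the construct. A conformation-specific antibody can enrich well-glycosylated molecules, even at sites on the opposite face, and hide around 20 points of vacancy or more. That would cross your threshold.

Make two independent batches with an affinity tag. Purify half of each by tag capture and size exclusion, keeping the trimer, and half with your antibody. Measure them identically, then apply your redesign rule to each site in the tag-purified material. Support for that 20-point figure is sparse, so let your own measurement decide the spending.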